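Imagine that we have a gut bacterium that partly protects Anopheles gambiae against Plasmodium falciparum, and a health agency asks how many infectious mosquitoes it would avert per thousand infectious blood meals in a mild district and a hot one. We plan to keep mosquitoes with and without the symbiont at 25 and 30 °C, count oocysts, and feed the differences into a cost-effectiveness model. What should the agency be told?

Dissect salivary glands too, in both arms, before costing anything above 28 °C. For each arm, divide plateau sporozoite prevalence by oocyst prevalence to obtain conversion. Why bother? In at least one laboratory match of this mosquito and parasite, conversion among survivors is nearly total in mild conditions but around one in seven at 30 °C from feeding onward. If ours behave likewise, oocysts would credit the symbiont with stopping many mosquitoes that heat would have stopped anyway. So give the agency a benefit calculated from the difference in gland prevalence.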